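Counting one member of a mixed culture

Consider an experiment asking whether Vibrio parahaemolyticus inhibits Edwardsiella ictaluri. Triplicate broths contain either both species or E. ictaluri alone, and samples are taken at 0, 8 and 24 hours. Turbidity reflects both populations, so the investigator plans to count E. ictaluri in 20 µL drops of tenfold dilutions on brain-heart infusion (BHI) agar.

Good growth in a broth does not guarantee colonies on the corresponding agar. E. ictaluri can develop as unreadable patches on BHI plates, and supplementation with bovine liver catalase at 100 U/mL restores discrete colonies. The enzyme is thought to remove peroxide from the medium. Use it for controls and mixtures alike, since a catalase-positive partner could otherwise favour recovery from the mixtures.

Cool the autoclaved agar to 45–50 °C, blend in fresh, filter-sterilized enzyme, and pour immediately. Store plates chilled and away from light. Incubate the spots at 30 °C overnight and re-examine them at 48 hours. Once counts are stable, multiply the mean per drop by the dilution factor and divide by 0.02 mL to obtain CFU/mL.

E. ictaluri can be recognized by its yellowish colonies, which should be verified with pure cultures. Where selection is necessary, retain the catalase and take nonselective catalase agar as the standard. Two unsupplemented media may agree merely because both fail.

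This practice derives from one strain, without dose optimization. A preliminary dilution series on plain and supplemented agar shows whether another strain requires it.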